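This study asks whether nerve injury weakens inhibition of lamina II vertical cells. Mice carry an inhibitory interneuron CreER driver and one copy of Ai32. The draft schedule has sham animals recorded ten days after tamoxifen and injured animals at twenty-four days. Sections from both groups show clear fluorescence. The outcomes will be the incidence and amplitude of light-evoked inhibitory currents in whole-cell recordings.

**Scheduling.** Both groups will instead be recorded twenty-four days after tamoxifen. Light responses can need about three weeks to become strong enough for firing, even in visibly fluorescent neurons. The draft schedule would stimulate sham tissue less effectively and could conceal a real loss of inhibition.

**Calibration.** For each group, we will report peak photocurrent in labelled cells (500 ms step, −70 mV) alongside the induction interval. Evidence for the three-week figure is limited to a single line. If our cells remain subthreshold, both groups will wait longer.

**Stimulus rate.** Spike success and timing variability will be assessed from resting potential at 0.1, 2 and 10 Hz under our mapping light. Published rates cannot substitute, because they vary between laboratories for unknown reasons.

**Scoring.** Each vertical cell will receive ten 5 ms pulses at 0.1 Hz. Responses with short, fixed latency will count as candidate direct inputs, with confirmation sought in tetrodotoxin plus 4-aminopyridine. Failure during fast trains will not disqualify an input. Without verified presynaptic firing, a blank trace will be scored as undetermined.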